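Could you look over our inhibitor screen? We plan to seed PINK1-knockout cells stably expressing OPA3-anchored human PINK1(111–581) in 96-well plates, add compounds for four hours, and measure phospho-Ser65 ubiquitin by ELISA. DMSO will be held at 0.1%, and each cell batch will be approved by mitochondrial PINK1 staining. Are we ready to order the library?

Your batch test shows that the machinery is in place, while the screen needs it to be working. Such tests pass too easily when function has a further requirement. In permeabilized mouse retrovirus particles, for instance, GTP keeps the core intact without restoring full DNA synthesis, for reasons nobody knows.

Bright staining could flatter your cells as intact cores flatter that reaction, and you'd spend the library on wells with no signal to inhibit.

Outer membrane anchoring can leave PINK1 abundant without detectable phosphorylation of ubiquitin or Parkin, depolarized or not. The likely cause is bypass of the TOM import complex. Findings elsewhere are mixed, including reports of Parkin recruitment, so run a pilot before ordering. Blot phospho-ubiquitin from your line, wild type, kinase-inactive D384A and an HSP60 presequence fusion, each after three hours of vehicle or 10 µM CCCP. Keep the fusion's boundary at Ile111, where a necessary helix begins. If the controls work and your line resembles D384A, screen depolarized wild-type cells instead.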